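How can a usually accurate method produce a badly wrong count? In malaria parasites, attempts to disrupt a dispensable gene occasionally fail for technical reasons. Screen a largely redundant family, label every failure essential, and the mistaken labels may outnumber the correct ones.

Similarly, viral RNA from an artificial bloodmeal can show scattered false base changes, probably caused by oxidation. Across a whole genome, these make the population seem much more varied than it is. Both tallies absorb errors from a large, unremarkable majority.

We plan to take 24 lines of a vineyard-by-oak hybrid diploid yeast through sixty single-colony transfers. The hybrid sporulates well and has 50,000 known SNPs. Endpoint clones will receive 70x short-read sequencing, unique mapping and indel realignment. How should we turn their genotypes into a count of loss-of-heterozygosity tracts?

This search also gives rare mistakes many opportunities to pass as rare events.

| Case | Ordinary majority | False discovery |
|---|---|---|
| Parasite | Dispensable genes | Essential gene |
| Bloodmeal | Unchanged bases | Variant |
| Yeast | Heterozygous markers | Short conversion |

Accepting every run would therefore overstate recombination. Even with this pipeline, tracts under ten SNPs, especially pairs and triplets, can be artifacts, probably of diploid genotyping.

Require ten consecutive SNPs homozygous for one parent before merging nearby runs. Because ten is empirical, calibrate it by sequencing all four spores of a tetrad from several lines. Genuine loss gives 4:0 segregation. Tabulate disagreements by SNP count, take the lowest threshold that excludes them all, and list shorter runs as unconfirmed unless spores or Sanger sequencing support them.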